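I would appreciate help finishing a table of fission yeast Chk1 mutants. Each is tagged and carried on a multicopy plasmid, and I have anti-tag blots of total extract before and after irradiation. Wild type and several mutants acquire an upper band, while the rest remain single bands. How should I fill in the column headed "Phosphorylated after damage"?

Only a small share of multicopy Chk1 shifts after damage, so a mutant with reduced phosphorylation can look unmodified. Your wild-type lane proves only that wild-type levels are visible. Enter "yes" for the clear shifts and "unresolved" for the rest, then test those further.

1. Prepare untreated and UV-treated cultures (100 J/m²), including wild type, S345A and empty vector.
2. Lyse them cold with phosphatase and protease inhibitors.
3. Immunoprecipitate from 10 mg of protein, using enough mouse anti-tag antibody to deplete Chk1.
4. Divide each eluate between two 8% gels. Probe one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-tag.

Any reproducible induced phospho-band earns a "yes," however weak. Enter "no detectable S345 phosphorylation" only if the band is absent, recovery is comparable to wild type, wild type responds, and both negative controls lack phospho-signal. Poor recovery leaves the entry unresolved.

The sensitivity gained has not been measured, so check your negatives against UV survival. A negative mutant that survives well should make you question the detection limit.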